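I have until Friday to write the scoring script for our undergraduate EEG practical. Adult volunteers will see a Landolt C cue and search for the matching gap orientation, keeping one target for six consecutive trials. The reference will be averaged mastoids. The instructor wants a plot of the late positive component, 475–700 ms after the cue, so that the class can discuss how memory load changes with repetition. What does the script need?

This window becomes misleading when adults repeatedly search for photographed objects. There it is generally negative and rises even as performance improves and working memory storage falls, so the rise cannot be taken as extra load.

Our cues are Landolt Cs, though, and those give the usual decline in the late positive component. Conventional scoring applies. I'll subtract a 200 ms pre-cue baseline, average Cz over 475–700 ms, and plot presentations 1, 2, 3–4 and 5–6. The handout will explain the expected decline as reduced load or anticipated effort.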